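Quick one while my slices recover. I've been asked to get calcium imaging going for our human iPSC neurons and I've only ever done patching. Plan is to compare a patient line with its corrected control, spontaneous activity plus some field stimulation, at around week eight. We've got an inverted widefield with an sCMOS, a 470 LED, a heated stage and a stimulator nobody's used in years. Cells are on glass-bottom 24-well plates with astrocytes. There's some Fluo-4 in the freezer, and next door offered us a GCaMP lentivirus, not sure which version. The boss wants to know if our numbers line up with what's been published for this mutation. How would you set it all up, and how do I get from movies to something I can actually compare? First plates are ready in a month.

I'd start with Fluo-4 AM and make patient versus corrected, on the same plates, your main result. Published amplitudes and rates depend on indicator, medium, maturity and analysis, so tell your boss you can compare the direction and rough size of the effect, but not raw numbers.

Use this month to practise on spare cultures. Load 2 to 4 µM dye with 0.02% Pluronic for 30 minutes at 37°C, wash, and wait 20 minutes. Buy fresh if the stock is old and already in DMSO. Image at 35 to 37°C in HEPES saline with 2 mM calcium and 1 mM magnesium, matched to your medium's osmolarity. Use a GFP cube, 10x or 20x, 2x2 binning and 20 Hz for five minutes per field, with the LED as low as possible.

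Fluo-4 also loads astrocytes, whose slow waves can contaminate your counts. The virus is better for neuronal specificity and repeated imaging, provided it has a synapsin promoter, so get the map. GCaMP6s, 7s or 8s would all suit. Transduce both lines from one batch two to three weeks ahead.

Check the stimulator on an oscilloscope now. With platinum wires, try 1 ms biphasic pulses at 20 Hz in trains of 1, 5, 10 and 20, raising the strength until responses plateau. Record spontaneous activity first. In pilot wells, confirm that 1 µM TTX abolishes responses, and finish with 50 mM KCl to identify live but silent neurons.

Extract somatic traces in Suite2p or Fiji, subtract background, calculate ΔF/F against a rolling low-percentile baseline, and detect events at about four times the noise. Report active fraction, event rate, synchrony and evoked amplitude. Aim for four to six wells per line across at least three differentiations, treating differentiations as your replicates. Finally, patch a few cells while imaging, which will tell you how many spikes an event represents.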